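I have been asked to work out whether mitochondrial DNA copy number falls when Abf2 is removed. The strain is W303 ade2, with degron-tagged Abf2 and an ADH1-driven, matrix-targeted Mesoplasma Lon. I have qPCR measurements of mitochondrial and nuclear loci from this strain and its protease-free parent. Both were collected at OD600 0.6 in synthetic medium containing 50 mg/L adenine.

A quick calculation could have me reporting that copy number survives Abf2 loss, when Abf2 probably never left. In this background, the protease only clears its targets once adenine becomes scarce and growth slows. These cells were dividing happily with enough adenine to block degradation, so I need new samples.

I'll grow cells in the existing medium to OD600 1.2–1.5 and save an uninduced aliquot. Then I'll wash them and resuspend at about OD600 3 in medium with 1% glucose and 0–2 mg/L adenine. Loss should appear after 2–3 hours, with harvest at around 4. That expectation comes mostly from reporter imaging, so I'll follow a tagged GFP reporter and blot Abf2 hourly before interpreting any qPCR.

I also need a protease-only strain and the protease-free parent shifted in parallel, because Lon itself can change mitochondrial DNA levels. ADH1-driven expression alters nucleoids, which matters especially here. For the final experiment, I'll replace the PIM1 coding sequence with the targeted protease and check that this gentler, less efficient version removes enough Abf2.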